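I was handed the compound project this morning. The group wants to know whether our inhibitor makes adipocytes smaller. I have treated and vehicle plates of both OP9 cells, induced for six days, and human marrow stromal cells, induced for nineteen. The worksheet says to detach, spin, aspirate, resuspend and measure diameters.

That aspiration worries me. Human marrow adipocytes can float, like C3H10T1/2 and mouse ear mesenchymal ones, so I could remove the fattest cells and hide any shrinkage. I expect the OP9 pellet to hold every stage, around 7–40 µm, many above 35 µm, so skimming everything would also fail.

Since nobody knows why cultures differ, I'll measure unspun aliquots and check both fractions in each condition before discarding anything. If we need purified cells later, I'll wash any floating layer and gently size-sort those that sink.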